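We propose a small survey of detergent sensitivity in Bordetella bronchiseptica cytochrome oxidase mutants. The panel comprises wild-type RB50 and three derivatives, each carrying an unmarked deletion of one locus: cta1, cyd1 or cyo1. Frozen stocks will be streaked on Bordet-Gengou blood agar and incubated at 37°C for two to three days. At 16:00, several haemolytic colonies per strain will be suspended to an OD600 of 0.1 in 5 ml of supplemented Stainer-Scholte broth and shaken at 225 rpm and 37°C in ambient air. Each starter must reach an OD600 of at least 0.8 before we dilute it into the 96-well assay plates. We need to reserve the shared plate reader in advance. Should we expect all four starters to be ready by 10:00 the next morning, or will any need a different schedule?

Going from an OD600 of 0.1 to 0.8 takes three doublings, and 18 hours are available. Assuming a typical doubling time of about two hours for RB50 in this medium and a generous three-hour lag, the wild type would pass the threshold around 01:00. With the same lag, a mutant would need a doubling time longer than five hours to miss the booking.

The first opportunity for such a delay is on the plate, but two to three days is normal for this organism, and adjusting the starting OD removes differences in colony size. Choosing haemolytic colonies starts all strains in the same Bvg-positive state, which standard Stainer-Scholte broth at 37°C maintains. Pooling several also makes it unlikely that one poor colony will determine the outcome.

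Once in broth, the cells depend on respiration, so losing an oxidase could matter. However, B. bronchiseptica has a branched respiratory chain with several terminal oxidases. Without cta1, electrons can still leave through the quinol oxidases, and without either cyd1 or cyo1, the other remains alongside the cytochrome c branch. A high-affinity bd oxidase matters most when oxygen is scarce, which in a shaken 5 ml culture is mainly a concern once the culture is already dense. Rerouting electrons could cost some energy, but is unlikely to slow growth two and a half fold. The unmarked deletions require no antibiotic selection, and any detergent sensitivity will not be challenged until the assay.

By morning, cells could have collected in clumps or on the tube wall, lowering the reading, but shaking at 225 rpm limits this and nothing suggests that these deletions promote it. The starters may instead be well past 0.8 and approaching stationary phase, which still meets the stated requirement.

All four starters should be ready by 10:00, with high confidence even if one grows somewhat more slowly. Keep them on the same schedule and reserve the reader for that morning.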